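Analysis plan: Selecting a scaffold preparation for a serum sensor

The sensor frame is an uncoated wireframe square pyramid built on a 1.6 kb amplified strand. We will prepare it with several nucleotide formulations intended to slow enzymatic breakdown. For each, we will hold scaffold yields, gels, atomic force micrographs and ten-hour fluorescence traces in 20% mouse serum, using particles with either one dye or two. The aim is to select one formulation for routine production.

The candidates will contain 0, 10, 15, 20 and 35% α-thio-dNTPs, substituted equally across all bases at 200 µM total each. All will share one serum lot.

Yield will determine only how many reactions we pool. Selecting the most modified scaffold that amplifies would overshoot, because synthesis remains workable at 50%, whereas assembly is already compromised at 35%.

Folding will be assessed first. Any candidate showing more unfolded scaffold than the 0% control will be rejected in favour of lower substitution. We will not attempt rescue with additional staples, which is unlikely to work.

The remaining candidates will be ranked by intact fraction at ten hours, (E − E_digested)/(E_initial − E_digested). Here E is one minus the ratio of donor intensity with acceptor to that without, and E_digested follows a final DNase treatment.

We anticipate a peak at 15–20%, with survival near twice the control's, and will adopt 20% if those two levels are indistinguishable. That expectation comes from limited evidence. FRET reflects only the dyes' neighbourhood, and our conclusions will not extend to living animals.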